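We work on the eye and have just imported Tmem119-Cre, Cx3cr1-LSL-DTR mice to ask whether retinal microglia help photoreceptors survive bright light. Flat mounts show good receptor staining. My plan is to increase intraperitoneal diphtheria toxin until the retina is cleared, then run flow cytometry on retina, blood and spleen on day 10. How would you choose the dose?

I would choose the organs first. Look up both driver genes across the whole mouse, and you will find that adult lung interstitial macrophages express them strongly. In your cross, those cells are removed by approximately a tenth of the dose that reduces brain microglia, while blood monocytes and splenic macrophages can look untouched. They also refill in about a week, so even lung taken on day 10 could reassure you falsely.

The gap is approximate and may differ for retina, so measure it this way.

1. Put lung on your collection list, plus any other organ flagged by expression data. Favor cells with Cre protein now and strong Cx3cr1 activity. A lineage reporter alone predicts more killing than you will get.

2. Give separate groups a single injection of 0, 50, about 150 or 500 ng per mouse. Inject littermates without the receptor too. The top dose may not clear the retina, but increase or repeat it only if counts show the need.

3. Collect retina and the other tissues together one, three and seven days later, and within your light-exposure window.

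4. Analyze lung by subset, since plentiful alveolar macrophages can hide the change. Within live CD45-positive events, separate those cells as F4/80-positive and CD11c-high. From the remainder, take CD11b-positive, F4/80-positive cells with low side scatter. The CD64-positive fraction contains interstitial macrophages, which you subdivide by CD206. The CD64-negative fraction contains monocytes, which you subdivide by Ly6C. Track inflammation through neutrophils and eosinophils.

5. Plot absolute numbers against dose for each day.

6. If nothing depletes the retina selectively, take a low-dose group into the light experiment, having verified that it loses lung cells and keeps its microglia throughout. Changed photoreceptor survival in that group would point beyond microglia. Unchanged survival would still leave other high-dose effects open.

Titrate again when the toxin lot changes. Injecting into the eye would also need separate validation, including the lung.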